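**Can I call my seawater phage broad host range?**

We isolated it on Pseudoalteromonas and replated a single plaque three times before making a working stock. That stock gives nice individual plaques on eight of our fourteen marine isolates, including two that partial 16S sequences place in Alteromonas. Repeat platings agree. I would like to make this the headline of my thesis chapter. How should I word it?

**Best answer**

Sequence that working stock first, assemble it de novo, and examine every contig with good coverage. You are looking for a second phage, which can survive three replatings and might account for both Alteromonas hosts. Repeating the assay would simply reproduce the same mixture's behavior. Check odd joins against the reads, and watch for mixed bases from close relatives.

Back this up with electron microscopy, looking for separate populations among many capsid and whole-tail measurements. With two genomes and two clearly separated tail lengths, the longer tape measure gene probably belongs to the longer tail, and the gene and tail ratios should roughly agree.

Then run genome-specific PCR on plaques from each of the eight hosts, including uninfected lawn controls. If you have two phages, try splitting them on different hosts, then verify and retest each. Confirm the Alteromonas identifications as well, because partial 16S can leave the genus ambiguous.

Your wording for now is: "The plaque-purified stock formed plaques on eight isolates. Its purity has not been independently established."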